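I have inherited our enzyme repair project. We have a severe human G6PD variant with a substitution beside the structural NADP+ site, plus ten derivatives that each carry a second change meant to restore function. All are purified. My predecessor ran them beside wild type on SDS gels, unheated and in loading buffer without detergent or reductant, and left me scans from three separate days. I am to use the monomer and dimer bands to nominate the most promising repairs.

What would a repaired enzyme look like here? It should resemble wild type, which falls apart to roughly 70% monomer under these conditions. Poor structural NADP+ binding gives a stubborn, slow-moving dimer with little activity. If I nominated the heaviest dimer lanes, I could be selecting the failed repairs.

I therefore need the uppermost dimer band on its own. I will measure the top, middle and bottom bands around 116 kDa and the monomer, remove background, and express each as a share of their sum. After confirming that the incubations matched, I will compare shares with wild type using one-way ANOVA and Dunnett's test. Derivatives that keep a high top share and low monomer go to the back of the queue.

Those that look normal advance as equals, for specific activity and thermostability to separate. Size exclusion will show whether tetramers have returned.

This signature has not held uniformly across labs, so I must first check that our parent variant shows it and that fully denaturing the sample removes the lag.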